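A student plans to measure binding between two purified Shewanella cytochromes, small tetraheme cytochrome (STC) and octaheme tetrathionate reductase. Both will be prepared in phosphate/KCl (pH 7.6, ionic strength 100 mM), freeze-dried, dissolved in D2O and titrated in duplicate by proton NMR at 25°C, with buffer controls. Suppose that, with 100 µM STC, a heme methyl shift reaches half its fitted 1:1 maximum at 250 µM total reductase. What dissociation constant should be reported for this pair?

Let's start with what the handling does to these proteins. Freeze-drying can unfold proteins, and phosphate can shift pH as it freezes. But these are c-type cytochromes with covalently attached hemes, and they generally tolerate this treatment well. We also have a built-in check, because paramagnetic heme methyl shifts are very sensitive to ligation and folding. To double our apparent constant, roughly half the reductase would have to be inactive, which is unlikely without altered spectra or precipitate.

Next we follow the buffer. Phosphate and KCl remain in the powder, so redissolving to the original volume restores the ionic strength, and mixing matched solutions keeps it constant. D2O shifts acid dissociation constants modestly, but it is present throughout, and the methyl protons don't exchange. The buffer controls would reveal any drift caused by the additions.

Now we do the mass balance, taking the shift as proportional to the fraction bound in fast exchange. At half maximum we have 50 µM complex and 50 µM free STC, leaving 250 − 50 = 200 µM free reductase.

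That gives Kd = (50 × 200)/50, so we report about 200 µM, in D2O phosphate/KCl at 25°C, nominal pH 7.6 and 100 mM ionic strength.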